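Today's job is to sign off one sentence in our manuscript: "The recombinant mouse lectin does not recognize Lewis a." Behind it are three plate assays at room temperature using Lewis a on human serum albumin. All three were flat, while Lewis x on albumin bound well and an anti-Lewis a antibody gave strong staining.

I can't approve that yet. A glycan can fail on one carrier and bind on another, and antibody staining doesn't prove our lectin can reach it. How often this happens is unknown, so I'll check directly. I'll coat albumin and polyacrylamide versions side by side, subtract each bare carrier's signal, and titrate at room temperature and 4°C. I'll also test cells transfected to display Lewis a against empty-vector controls. If everything stays negative with working controls, we write "no detectable binding". Until then, Lewis a is unresolved.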